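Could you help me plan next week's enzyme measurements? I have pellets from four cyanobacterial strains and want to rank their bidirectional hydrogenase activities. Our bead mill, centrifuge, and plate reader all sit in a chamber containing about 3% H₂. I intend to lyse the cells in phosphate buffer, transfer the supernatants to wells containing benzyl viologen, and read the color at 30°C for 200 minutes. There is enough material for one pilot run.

Add two steps between centrifuge and plate. First, desalt every supernatant into oxygen-free buffer. Second, measure the recovered protein and adjust it to 0.5 mg/mL with 2.5 mM reduced glutathione, made fresh because the oxidized form lowers rates. Despite the chamber, untreated lysate may quit after around half an hour, whereas treated material can peak about twice as high and keep working beyond two hours. Gains vary between preparations, so spend your pilot on one lysate split three ways: no treatment, column only, and column followed by glutathione.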